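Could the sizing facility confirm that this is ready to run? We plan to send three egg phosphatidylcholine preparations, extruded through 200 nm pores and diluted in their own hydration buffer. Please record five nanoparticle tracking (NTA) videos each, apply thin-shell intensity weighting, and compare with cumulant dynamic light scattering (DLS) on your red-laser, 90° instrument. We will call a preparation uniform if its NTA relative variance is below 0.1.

Osmotic changes on dilution won't trouble you, since the buffer is the same inside and out. My concern is that you would judge a spread after multiplying it by a strongly size-dependent factor. Whenever such a factor favours the middle of a population, the extremes count for less and the population looks tighter.

With our optics, the shell weight peaks near 225 nm and vanishes near 350 nm, so it probably suppresses both your small and your large vesicles. In practice, converted relative variance typically lands about 40% below the DLS polydispersity index (PDI), and the means agree no better. You could pass a preparation whose PDI is nearly 0.2.

Please amend the request to keep NTA number-weighted. We will estimate the distribution by iterative maximum likelihood, starting flat and stopping when chi-squared changes by less than 1%. We will then compare its mean with the cumulant diameter, and its relative variance (variance over squared mean) with PDI. Expect the mean to be equal or up to 20% lower, and the widths usually within 0.05. Judge uniformity from the unconverted relative variance and PDI together.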